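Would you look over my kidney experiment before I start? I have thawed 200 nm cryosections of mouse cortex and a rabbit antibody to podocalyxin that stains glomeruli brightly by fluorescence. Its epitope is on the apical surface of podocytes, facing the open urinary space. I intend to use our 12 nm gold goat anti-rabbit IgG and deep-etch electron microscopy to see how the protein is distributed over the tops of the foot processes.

Apply your rabbit primary and follow it directly with the gold anti-rabbit, as you intended. That pairing can label poorly when the target is buried in dense matrix, such as the glomerular basement membrane, which bulky gold seems to enter with difficulty. Such targets call for an unconjugated bridging antibody and gold directed against the bridge. Your epitope faces the urinary space, where the conjugate can reach it freely. A bridge would add up to about 10–15 nm of positional uncertainty without a clear need.

Refix the sections in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine in PBS. Block in 2% BSA/PBS, then leave the primary on overnight at 4°C. After three 20-minute PBS washes, apply the gold at about 1:15 for two hours at room temperature. Wash three times for 10 minutes each and fix in 2% glutaraldehyde before making replicas.

Include a section without primary to judge background. If that is clean and particles follow the apical membrane, go ahead with your mapping.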